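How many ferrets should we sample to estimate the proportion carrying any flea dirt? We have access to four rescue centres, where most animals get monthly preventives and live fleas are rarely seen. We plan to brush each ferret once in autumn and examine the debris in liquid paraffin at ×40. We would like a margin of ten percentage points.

Before choosing a number, consider that most positives will contain very little of what you are seeking. Sparse fragments can escape a visual search, probably by getting lost among other debris, and adding animals only makes the resulting underestimate more precise.

Your treated ferrets are likely to carry traces at most. In dog brushings, microscopy misses nearly half of the positives found by it and wet paper together. I suspect an undercount in ferrets too, but its size needs checking.

About a hundred independent animals would give your margin, and clustering by centre will raise that. First, pilot both tests on halved dry brushings, free of bloody crusts. Give one half three drops of water on white blotting paper, and read for reddish halos after ten minutes' drying. Scan the other in paraffin. A clear excess of paper-only positives would support the suspicion. Meanwhile, budget for both tests and count either positive.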